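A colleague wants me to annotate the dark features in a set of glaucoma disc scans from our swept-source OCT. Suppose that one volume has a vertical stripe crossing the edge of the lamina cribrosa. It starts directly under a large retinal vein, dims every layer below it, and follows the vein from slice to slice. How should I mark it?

I would worry about a polarization artifact if I had a gap beside the lamina with no vessel to explain it. In glaucoma, conventional OCT can produce such a gap falsely, and it takes polarization-independent imaging to tell.

This stripe, though, begins at a vein, well above the lamina and sclera, and travels with it. Blood is attenuating the beam before it reaches the deeper layers, so extra polarization imaging isn't needed to identify it. I'll mark it as a vessel shadow and grade the insertion on the neighboring unshadowed slices.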